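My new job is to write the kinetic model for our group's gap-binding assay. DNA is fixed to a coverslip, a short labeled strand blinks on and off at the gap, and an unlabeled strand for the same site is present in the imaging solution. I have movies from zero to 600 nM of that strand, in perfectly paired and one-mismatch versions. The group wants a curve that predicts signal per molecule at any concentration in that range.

What must I allow to vary? Signal depends on event frequency times event length. It is tempting to take the length from the zero-competitor movie and fit only frequency, particularly as nobody designed a toehold. But a complementary strand at these concentrations can end events early. Freezing the lifetime would hide that loss inside my blocking constant.

So lifetimes come first. I will fit every condition independently, using a population-weighted mean wherever two exponentials are needed. Then I will try τ(C) = 1/(1/τ₀ + kC), with C as competitor concentration and a separate fitted k for each version. I expect the mismatched strand to compete much more weakly.

Frequency gets its own curve, and the product of the two should track localizations per molecule. I should request faster frames to see whether short events are slipping through, plus a competitor-free recording at the end of that run to check for disappearing sites.

Other groups' findings do not all agree, so I must test whether k differs from zero here. If dwells are level, blocking is enough. If they fall, I will model the fall without claiming it proves strand invasion.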